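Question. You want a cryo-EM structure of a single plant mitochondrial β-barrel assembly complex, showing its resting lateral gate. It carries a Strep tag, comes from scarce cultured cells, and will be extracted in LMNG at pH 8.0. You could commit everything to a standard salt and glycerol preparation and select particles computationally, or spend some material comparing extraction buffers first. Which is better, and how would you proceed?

Model answer. The plan takes a protein out of a membrane, which fixes its orientation, and lets it tumble among copies of itself. Surfaces that could never meet can then stick together, and the resulting contacts may alter the protein's shape.

Here the vulnerable surfaces are the barrel's edge strands, which form the very gate under study. The fungal counterpart pairs through these strands in detergent, giving inverted dimers with open gates. The plant complex may do likewise, although that needs checking. If it does, keeping the dimers risks mistaking an artefact for the resting state, while rejecting them wastes scarce protein.

I would therefore compare buffers first, starting with and without 200 mM arginine. This favours single copies of the fungal complex, probably by weakening nonspecific contacts. I would include it during solubilization, washing and affinity elution, check the pH after adding it, and omit it during size exclusion.

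Blue-native PAGE of both preparations, including the final concentrates, should reveal whether dimers form and whether arginine reduces them. If it fails, I would screen other additives on purified protein for unfolding and aggregation during heating, then test the hits from extraction onward on the same kind of gel. The large preparation would use the lowest dose that gives mostly single complexes with every subunit present on SDS-PAGE.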